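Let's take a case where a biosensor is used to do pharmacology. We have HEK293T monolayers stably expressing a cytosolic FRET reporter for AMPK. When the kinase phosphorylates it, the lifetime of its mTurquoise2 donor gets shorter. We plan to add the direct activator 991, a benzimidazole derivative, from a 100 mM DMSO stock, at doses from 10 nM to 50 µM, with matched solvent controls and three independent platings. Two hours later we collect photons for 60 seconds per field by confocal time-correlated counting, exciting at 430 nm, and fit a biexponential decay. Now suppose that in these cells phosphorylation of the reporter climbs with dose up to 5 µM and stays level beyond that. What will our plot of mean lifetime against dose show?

If this curve misled despite clean solvent controls, the cause would have to be something 991 does that DMSO does not. One candidate is light from the compound itself, which would mix into the decay and keep shifting the mean lifetime after phosphorylation had levelled off. That requires appreciable absorption at 430 nm. The indolyl-benzimidazole system of 991 should absorb in the ultraviolet, well short of this, so even 50 µM is unlikely to compete with a bright expressed donor.

Another candidate is direct quenching or a change in the donor's surroundings. At 50 µM, even diffusion-limited collisions over a roughly 4 ns lifetime would shorten it by only about 0.2%, and the protein barrel shields the chromophore further. A meaningful shift would need specific binding or enormous cytosolic accumulation, and nothing here suggests either. A non-phosphorylatable reporter would reveal such an effect, but it is improbable.

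The plot should therefore show mean lifetime starting near the vehicle value, falling with dose in a roughly sigmoidal curve on a logarithmic axis, and holding a lower plateau from about 5 to 50 µM. That plateau reflects reporter phosphorylation, which need not level off at the same dose as AMPK activity itself.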